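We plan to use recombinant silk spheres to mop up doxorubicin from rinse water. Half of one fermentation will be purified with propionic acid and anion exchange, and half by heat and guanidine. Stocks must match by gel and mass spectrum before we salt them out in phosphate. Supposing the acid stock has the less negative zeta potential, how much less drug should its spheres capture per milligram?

Most people would fear that acid had clipped the protein, but your gels and spectra cover that. My concern is that you are forecasting an assembly's behaviour from its loose parts. Identical chains can leave different purifications folded differently, which probably changes how they pack and which charges face outward.

Your reading describes dissolved silk, while the drug meets spheres, so you could discard the better sorbent. Acid-extracted silk that never sees guanidine can be less negative in solution yet form spheres about twice as negative, taking up roughly 1.7 times as much doxorubicin. The evidence is preliminary and limited to one silk, but provisionally expect more capture.

Make both kinds together, with one volume of silk to ten of 2 M potassium phosphate, pH 8. Measure the spheres' zeta potential in 10 mM NaCl. Then leave 1 mg overnight in 1 ml of 25 µg/ml drug, and choose by how much disappears from the supernatant.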